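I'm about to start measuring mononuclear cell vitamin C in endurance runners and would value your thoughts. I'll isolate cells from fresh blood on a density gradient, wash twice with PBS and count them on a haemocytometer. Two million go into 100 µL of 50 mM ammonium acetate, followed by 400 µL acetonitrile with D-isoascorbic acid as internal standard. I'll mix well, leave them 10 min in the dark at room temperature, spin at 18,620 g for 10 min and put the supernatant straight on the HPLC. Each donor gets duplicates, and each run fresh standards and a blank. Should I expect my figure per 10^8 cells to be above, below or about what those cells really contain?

During the gradient, washes and count, your cells spend an hour or two in nearly vitamin-free medium. Their ascorbate is charged, crosses membranes slowly and is kept reduced by their metabolism, so healthy cells handled promptly should retain most of it while plasma ascorbate washes away.

They then meet hypotonic ammonium acetate followed by 80% acetonitrile. I considered whether some might stay intact and carry vitamin C into the pellet, but a sizeable fraction would have to survive to matter. That much solvent destroys the membrane barrier within moments, and a small solute diffuses out of a permeabilised cell in seconds. With roughly half a microlitre of cells in 500 µL, ten minutes is ample.

Once released, ascorbate spends about twenty minutes without an acid stabiliser. However, it is mostly in the dark, the proteins are precipitated, and isoascorbate is present from extraction and oxidises similarly. Modest losses should therefore largely cancel in the ratio, especially with immediate injection.

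The other thing to consider is platelets, which contain ascorbate but are left out of your count. It takes roughly a few dozen to match one mononuclear cell, so several per cell would be needed for a noticeable overestimate. Two washes should remove most if you spin gently, at around 200 g, and you can check for heavy carryover on the haemocytometer.

I would expect your figure to be about what the cells really contain. Strictly, you are measuring reduced ascorbate, but that is nearly all the vitamin C in fresh cells. As a rough guide, expect a few micromolar in the extract, with each 1 µM corresponding to 25 nmol per 10^8 cells.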